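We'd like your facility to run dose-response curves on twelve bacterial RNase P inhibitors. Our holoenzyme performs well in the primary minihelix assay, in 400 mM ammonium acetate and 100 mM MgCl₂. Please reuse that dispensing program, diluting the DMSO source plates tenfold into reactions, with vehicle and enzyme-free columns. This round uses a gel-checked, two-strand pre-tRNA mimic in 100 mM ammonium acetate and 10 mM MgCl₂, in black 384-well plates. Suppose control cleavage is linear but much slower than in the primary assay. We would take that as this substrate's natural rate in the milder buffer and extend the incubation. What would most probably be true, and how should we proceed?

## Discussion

What actually lands in each well? A tenfold dilution from DMSO stocks gives 10% DMSO, including in the vehicle column. The primary assay tolerates that. But it uses a single hairpin in high salt and very high magnesium, which strongly stabilise RNA structure.

Does that tolerance carry over? I would not assume so. DMSO weakens base pairing and tertiary folding. The new substrate needs two strands to stay together at assay dilution, with a quarter of the salt and a tenth of the magnesium. Some could fray, separate or misfold, leaving less for the enzyme to recognise. The enzyme's own RNA also has less support. The gel shows assembly under gel conditions, presumably without the solvent.

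Could the buffer alone explain slow cleavage? It could contribute. Yet the protein subunit lets bacterial RNase P work efficiently at around 10 mM magnesium, and a good pre-tRNA mimic should suit it. Could material stick to the plate? That is possible, but I have less reason to blame it than a known denaturant at 10%.

Would the planned controls expose the problem? No, because they all contain the same DMSO. Linear progress only shows a steady rate, and a steadily impaired reaction is linear too. Longer incubation would recover signal while measuring inhibition in a compromised system, which could shift the potencies.

I think DMSO is most probably suppressing cleavage, so the slow rate is not the substrate's natural one. I am moderately sure of that, and less sure which RNA is affected. Before extending the incubation, run 0, 1, 2, 5 and 10% DMSO with the new substrate, buffer and plates, with matching enzyme-free wells. If the rate recovers, change the dispensing to a tolerated level, probably 1 to 2%, and then run the twelve curves.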